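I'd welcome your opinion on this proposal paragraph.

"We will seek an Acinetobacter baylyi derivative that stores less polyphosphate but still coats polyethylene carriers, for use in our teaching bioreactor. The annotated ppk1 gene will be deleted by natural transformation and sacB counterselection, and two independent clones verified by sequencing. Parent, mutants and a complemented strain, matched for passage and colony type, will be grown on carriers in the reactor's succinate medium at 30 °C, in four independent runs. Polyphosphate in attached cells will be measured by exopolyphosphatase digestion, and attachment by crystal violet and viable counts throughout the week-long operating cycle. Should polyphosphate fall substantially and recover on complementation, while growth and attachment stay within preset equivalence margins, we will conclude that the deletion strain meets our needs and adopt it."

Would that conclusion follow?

A cell lacking ppk1 has to settle on polyethylene and then persist there for a week, possibly short of oxygen or nutrients as the film thickens. Polyphosphate supports stress survival and surface behaviour in many bacteria, so the mutant might attach well and later die or slough off. Your design would reveal that, because it follows attachment throughout the operating cycle in the reactor's own medium. Viable counts also prevent dead cells or extra matrix from passing as a healthy coating in the crystal violet assay.

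I also considered whether the cells would still hold their polyphosphate when measured. The pool can turn over quickly, and cells waiting in buffer after removal from carriers may consume it. However, parent and complemented cells undergo the same handling. General loss would tend to shrink the difference and cause you to reject a useful strain, and would not readily produce a substantial fall that reverses on complementation. The same applies if the medium supports little storage in the parent, or if another enzyme sustains synthesis in the mutant. Exopolyphosphatase digestion can under-report very short chains, but it is a reasonable measure of the long-chain store you want to reduce.

Genetic surprises are another possibility, since A. baylyi readily produces variants with altered surfaces, and counterselection could pick up an unrelated mutation. Two independent verified clones, matched for passage and colony type, make that an unlikely explanation. Complementation addresses effects on neighbouring genes. Even if some compensating change helped the mutant attach, you are claiming only that this strain does the job, which does not require showing that polyphosphate is irrelevant to attachment. Preset equivalence margins also stop a noisy result from counting as unchanged performance.

Yes, I am fairly confident the conclusion would follow, and I would go ahead as written. The main risk is that the mutant fails your criteria, which the experiment would show. If it passes, adopting it for this reactor is justified.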